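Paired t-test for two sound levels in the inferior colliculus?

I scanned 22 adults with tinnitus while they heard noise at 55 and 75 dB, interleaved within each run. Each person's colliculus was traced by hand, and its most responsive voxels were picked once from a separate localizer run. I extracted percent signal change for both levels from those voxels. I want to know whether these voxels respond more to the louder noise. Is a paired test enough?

Best answer: Yes. Trouble arises when you compare separate groups in a tiny nucleus. Hand-drawn and template outlines can shift patients' amplitudes more than controls', so a group difference needs checking under both. Reselecting voxels for each condition can also mean comparing different tissue.

Your comparison is within each person, using identical, independently chosen voxels for both levels, so neither problem applies. Subtract each person's 55 dB response from their 75 dB response, check for gross outliers, and run the paired test. Report the mean difference with its confidence interval.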